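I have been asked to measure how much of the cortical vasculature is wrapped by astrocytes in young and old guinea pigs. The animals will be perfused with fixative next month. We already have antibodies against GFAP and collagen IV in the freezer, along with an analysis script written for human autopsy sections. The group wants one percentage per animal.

Ordinarily I would mask on collagen IV, but that risks underestimating coverage. In perfusion-fixed adult rats, even healthy ones, the most GFAP-rich segments often barely stain for it despite pepsin. That evidence is qualitative, and guinea pigs may differ, so I will check against an independent vessel label.

That label must continue through dense GFAP and leave GFAP staining intact. In mice, tomato lectin can miss vessels and fluorescent gelatin can reduce GFAP-positive area. Once it passes, I will divide its GFAP-contacted surface by its total surface.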